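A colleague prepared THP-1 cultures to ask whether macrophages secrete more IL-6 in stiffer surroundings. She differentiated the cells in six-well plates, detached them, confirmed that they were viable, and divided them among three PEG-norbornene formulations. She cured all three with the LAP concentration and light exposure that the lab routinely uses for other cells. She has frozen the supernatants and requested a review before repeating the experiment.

The most useful change is to move differentiation after encapsulation. Neither her viability count nor the lab's usual exposure shows that these macrophages survived. THP-1 cells differentiated on plastic can tolerate photoencapsulation much less well than monocytes, possibly because of free radicals. Her supernatants could therefore reflect how many cells remained alive in each formulation.

For the repeat, she should mix untreated monocytes into precursor at 5 million cells/mL with 2 mM LAP. She should cure thin gels for two minutes at 365 nm and 10 mW/cm², then culture them with 200 nM PMA for 72 hours. At least two washes and a change to PMA-free medium should precede stimulation.

Support for this order comes from one soft formulation, and findings elsewhere are inconsistent. At every stiffness, she should count live and dead cells on days 1, 3, and 7. She should also compare CD11b and CD68 in each formulation against untreated encapsulated cells and plate-differentiated macrophages. She can then report IL-6 normalized to viable cell number.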